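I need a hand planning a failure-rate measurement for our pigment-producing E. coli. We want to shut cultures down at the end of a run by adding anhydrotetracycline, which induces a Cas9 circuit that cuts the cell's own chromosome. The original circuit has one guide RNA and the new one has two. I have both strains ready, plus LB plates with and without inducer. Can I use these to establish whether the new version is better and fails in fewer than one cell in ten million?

Start several independent cultures of each strain from separate colonies. This matters most because a mutation that disables the circuit early in growth can fill one flask with survivors, and repeated plates from that flask would give you a precise but unrepresentative answer.

Your LB plates are suitable. I would ask for sucrose and magnesium agar alongside them if containment depended on withholding a wall building block, since escapees from that kind of safeguard can be too fragile to grow on LB. Your switch cuts DNA, and a cell that disables it still builds an ordinary wall. You can proceed in the usual way.

1. Grow the cultures without inducer to the density at which you would end a run, treating both strains alike.
2. Spread serial dilutions on plain LB to find how many viable cells each culture contains.
3. Spread about 10⁸ cells per culture over fresh inducer plates, and include dilutions in case survivors are numerous. Keep the plates dark, because anhydrotetracycline is sensitive to light.
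4. Leave them at 37°C and recount until the numbers settle.
5. Streak survivors onto fresh inducer plates. This separates heritable failures from cells that merely outlasted the inducer.
6. Calculate each failure frequency as confirmed survivors over viable cells applied. If there are none, three over the cells applied is your 95% upper bound. With 10⁸ cells, that is 3 × 10⁻⁸, comfortably under your target.
7. Report both strains' frequencies and their ratio, with confidence intervals that reflect variation among cultures. The new circuit meets your goal if its upper limit is under 10⁻⁷, and it is demonstrably better if the interval for the new-to-old ratio stays under one.

Before relying on it in production, check shutdown in an actual end-of-run culture, where induction may differ from that on agar.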